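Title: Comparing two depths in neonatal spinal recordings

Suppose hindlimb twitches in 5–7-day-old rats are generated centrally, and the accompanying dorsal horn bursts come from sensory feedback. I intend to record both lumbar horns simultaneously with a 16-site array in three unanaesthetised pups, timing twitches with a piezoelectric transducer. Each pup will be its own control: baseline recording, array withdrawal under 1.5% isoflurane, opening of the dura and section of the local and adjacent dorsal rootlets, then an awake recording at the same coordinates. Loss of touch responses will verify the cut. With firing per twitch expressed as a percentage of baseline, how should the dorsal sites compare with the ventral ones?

Let's draw the loop: central drive activates the ventral horn, the limb twitches, and sensory signals return through the dorsal roots to the dorsal horn. Ventral firing should therefore lead the piezo signal, while dorsal firing follows it. Cutting the rootlets interrupts only the return path, so we should still have twitches to align to.

Could the procedure itself produce a drop? Between recordings we give isoflurane, open the dura and reinsert the array, any of which could reduce spike counts. To mimic deafferentation, though, these would have to nearly silence the dorsal sites while sparing the ventral ones. Isoflurane clears quickly and also suppresses motor activity, so waiting for normal twitching largely deals with it. Superficial damage could be more selective, but with careful surgery we would expect modest changes in yield. Surviving spontaneous dorsal spikes would help confirm that the tissue is still recordable.

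Could feedback get around the cut? Afferents branch across several segments, so some distant input may survive. However, we are cutting the adjacent rootlets too, and checking that touch responses disappear at the recording sites. Any remaining input is likely to leave only a small residual burst.

We might also lose some ventral firing, because afferents excite motor circuits. That would have to supply most of the ventral burst to erase the contrast, which is unlikely when the burst begins before the movement and is centrally driven.

So we expect the dorsal sites to fall far more than the ventral sites. As rough estimates, dorsal twitch-related firing above background should drop to 0–20% of baseline, while ventral firing should stay around 70–100%, with some scatter either way from reinsertion. The ventral burst should still precede each twitch, while the dorsal burst that followed it should largely vanish.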